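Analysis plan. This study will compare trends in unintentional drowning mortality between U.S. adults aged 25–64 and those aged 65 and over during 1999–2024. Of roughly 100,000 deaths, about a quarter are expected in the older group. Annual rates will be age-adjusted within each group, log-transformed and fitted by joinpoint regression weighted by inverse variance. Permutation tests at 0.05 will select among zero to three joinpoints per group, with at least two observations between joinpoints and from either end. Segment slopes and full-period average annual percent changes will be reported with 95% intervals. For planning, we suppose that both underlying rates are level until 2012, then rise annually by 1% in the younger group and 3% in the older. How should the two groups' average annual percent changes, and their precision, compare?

The average annual percent change weights each segment's log slope by its length. Of the 25 yearly intervals, 13 are level and 12 are rising, so each full-period average will be about 12/25 of the later slope.

Precision depends mainly on death counts. Roughly 2,900 deaths a year in the younger group and 960 in the older imply random errors in annual rates of about 2% and 3%. Could that noise hide the younger group's gentler bend? A 1% rise sustained for 12 years totals about 13%, so a joinpoint should usually be detected, although its year will be less well located than in the older group. Year-to-year variation beyond counting error would widen both intervals and could make their widths more alike.

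We therefore expect averages of about 0.5% a year at ages 25–64 and 1.4% at 65 and over, with both increases and their difference likely to be distinguishable from zero. The older group's estimate will be about three times as large but less precise, with an interval roughly 1.7 times as wide.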